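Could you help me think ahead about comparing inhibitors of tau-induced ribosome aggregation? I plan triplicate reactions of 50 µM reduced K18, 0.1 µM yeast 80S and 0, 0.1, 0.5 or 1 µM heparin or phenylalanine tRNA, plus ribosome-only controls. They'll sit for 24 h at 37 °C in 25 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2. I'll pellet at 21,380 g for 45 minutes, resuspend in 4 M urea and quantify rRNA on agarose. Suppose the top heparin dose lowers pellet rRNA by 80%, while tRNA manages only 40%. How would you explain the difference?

K18 is positively charged, and a ribosome presents a large surface of negatively charged RNA. Contacts between them can neutralise and bridge ribosomes into aggregates that pellet. An added polyanion competes for those contacts, so less rRNA comes down.

Heparin and RNA can also induce tau aggregation, so could that be misleading you? Some fibril formation is plausible over 24 hours, but you are measuring rRNA. Tau aggregates alone give no signal, and any pelleted tRNA runs well clear of the 18S and 25S bands. If the extra aggregates trapped ribosomes, pellet rRNA would rise, which could not produce your decrease. If they instead tied up tau away from ribosomes, that would be real inhibition of the process you are measuring. Neither polyanion should precipitate the similarly charged ribosomes by itself under these conditions.

I would therefore conclude that heparin is the more effective inhibitor at 1 µM, most likely because of its higher charge density and flexibility. It carries roughly three to four negative charges per disaccharide and can adapt to K18's lysine-rich stretches. The tRNA carries one per nucleotide on a compact fold, partly screened by your 5 mM magnesium. Heparin should thus compete better with the ribosomal surface for tau.

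Subtract the ribosome-only background, normalise to K18 without competitor, and plot both dose series. Report the 80% and 40% as inhibition at equal molarity, stating heparin's average molecular weight, since that ratio is not a twofold difference in affinity.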